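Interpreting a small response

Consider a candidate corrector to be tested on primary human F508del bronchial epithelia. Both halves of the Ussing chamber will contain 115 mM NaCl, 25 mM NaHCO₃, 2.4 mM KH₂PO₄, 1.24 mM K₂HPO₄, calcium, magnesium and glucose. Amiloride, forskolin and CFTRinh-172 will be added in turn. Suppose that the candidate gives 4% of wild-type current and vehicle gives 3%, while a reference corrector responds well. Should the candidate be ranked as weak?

Stimulated current from corrector-rescued F508del-CFTR depends on the recording solution. In airway and Fischer rat thyroid epithelia it is lower when phosphate is absent, by a factor of roughly 2.5 to 4 in the case of lumacaftor, whereas wild-type current is not detectably altered. A low percentage obtained in phosphate-free buffer therefore calls for a new measurement with phosphate and apical sodium.

In this example, the recipe settles the matter. Its two phosphate salts total about 3.6 mM, and the apical surface is bathed in sodium. Amiloride blocks sodium channels but leaves that sodium in the solution. These are already the conditions under which a doubtful result would be remeasured, so no further buffer comparison is needed.

The analysis proceeds normally. Compare inhibitor-sensitive currents for candidate and vehicle across replicate cultures, estimate the difference with its confidence interval, and state the bath alongside the percentages. The reference corrector shows that the cultures can respond. With only one percentage point over vehicle, the candidate should be ranked as weak at the tested dose.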